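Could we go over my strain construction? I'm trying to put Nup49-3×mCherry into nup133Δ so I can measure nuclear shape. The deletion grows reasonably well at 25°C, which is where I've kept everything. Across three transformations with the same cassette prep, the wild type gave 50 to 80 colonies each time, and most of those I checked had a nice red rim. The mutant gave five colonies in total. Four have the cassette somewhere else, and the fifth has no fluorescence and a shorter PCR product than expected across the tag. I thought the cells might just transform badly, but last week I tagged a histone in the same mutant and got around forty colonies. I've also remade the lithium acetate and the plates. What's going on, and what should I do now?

My best bet is that Nup49-3×mCherry is synthetically lethal, or very sick, with nup133Δ. The wild type shows that the cassette works, and the histone tag shows that the mutant can transform and recombine. Nup49 is essential, and a bulky tag that normal pores tolerate could be too much for pores lacking Nup133. Your five colonies fit that, since all appear to have escaped making the full fusion.

I'd stop repeating this transformation and change markers. Pores cluster in nup133Δ, so even a healthy Nup49 fusion would give you patches instead of the continuous rim you need for measuring shape.

- My first choice would be a nucleoplasmic marker, such as Pus1-mCherry, which gives a filled shape that is easy to segment. NLS reporters also work, but can leak into the cytoplasm in pore mutants.
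- For the envelope itself, use mCherry-HDEL or Sec63-mCherry. These show thin protrusions better, although they also label the cortical ER.
- Your histone strain will do for a first look, but chromatin underfills the nucleolar region and can miss envelope extensions.

Put the same marker in the wild type, check that it doesn't slow the mutant's growth, and image two or three independent isolates grown at 25°C.

If you want to confirm the interaction, cross a tagged wild type to nup133Δ of the opposite mating type, dissect about 20 tetrads and germinate them at 25°C. Missing or tiny double mutants alongside healthy singles would settle it. Healthy doubles would point to a problem recovering transformants, and would also give you the strain. Alternatively, tag the mutant while it carries NUP133 on a URA3 plasmid, then test on 5-FOA alongside an untagged control. Failure of only the tagged strain means it needs NUP133.

Should you need to see the pores themselves, try a single fluorescent protein on Nup49 or another nucleoporin, and build it through a cross so you can spot sickness before suppressors take over.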